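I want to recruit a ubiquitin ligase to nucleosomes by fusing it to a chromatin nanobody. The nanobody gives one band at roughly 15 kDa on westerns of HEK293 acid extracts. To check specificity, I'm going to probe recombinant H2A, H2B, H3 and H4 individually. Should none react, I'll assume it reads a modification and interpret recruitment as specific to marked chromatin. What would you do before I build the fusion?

Test the histones as partners before drawing that conclusion. Four blank lanes could also mean that the nanobody recognizes a histone pair. Your ligase might then reach nucleosomes broadly while you attributed its effects to a particular mark.

Denaturation doesn't exclude this. The nanobody chromatibody produces a histone-sized western band, yet detects H2A–H2B and no core histone by itself. In ELISA it consistently binds that dimer and mononucleosomes, but not H3–H4 tetramers. Its western behavior has not been put into numbers or established for other nanobodies, so check yours directly.

First, run assembled recombinant H2A–H2B beside the four single histones and your acid extract. Keep the amount of each histone equal between its solo lane and the dimer lane. This comparison does most of the work. Without assembled dimer, start with H2A and H2B mixed one to one in molar terms, on the gel system that gave your band. A fresh mix is an unproven substitute, so don't take a blank as final.

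Second, if only the pair reacts, perform an overlay. Incubate blocked blots of single histones with soluble H2A, soluble H2B or buffer, then wash and probe. Look for signal that appears only when one partner is supplied to the other.

Third, obtain assembled complexes and coat an ELISA plate at 10 µg/ml with each single histone, H2A–H2B, H3–H4 and mononucleosomes. Include blank wells. The nucleosome wells matter because that is where your enzyme must dock.

If one histone reacts alone, no partner is required. If all purified lanes stay empty, do a native binding assay before investigating marks. If overlay and ELISA confirm binding to unmodified dimer, and nucleosomes bind too, build the fusion and treat it as a general nucleosome recruiter.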